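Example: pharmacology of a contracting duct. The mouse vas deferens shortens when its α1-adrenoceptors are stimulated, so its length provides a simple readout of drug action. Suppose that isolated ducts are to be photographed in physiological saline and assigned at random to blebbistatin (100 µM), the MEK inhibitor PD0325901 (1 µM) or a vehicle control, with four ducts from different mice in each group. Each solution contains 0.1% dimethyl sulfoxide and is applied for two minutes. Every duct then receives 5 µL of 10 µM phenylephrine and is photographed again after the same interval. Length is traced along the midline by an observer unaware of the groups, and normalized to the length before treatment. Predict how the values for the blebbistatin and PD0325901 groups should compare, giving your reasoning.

Phenylephrine activates α1-adrenoceptors, which signal through Gq and phospholipase C to raise cytosolic calcium. Calcium–calmodulin then activates myosin light-chain kinase, allowing myosin II to pull on actin and shorten the duct.

Blebbistatin inhibits myosin II itself, so it acts on the final step of this pathway. Smooth muscle myosin is less sensitive than skeletal myosin, but 100 µM is a high concentration and should reduce force substantially, even if two minutes allows only a partial block. PD0325901 inhibits MEK and hence ERK activation. ERK can modulate contraction, but the rapid calcium-driven response does not require it.

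Could the dimethyl sulfoxide be responsible for a difference? It can relax smooth muscle at concentrations around a percent or more, but 0.1% should do very little in a few minutes. All three groups also receive the same amount for the same time, so any small solvent effect is shared and cannot explain a gap between them.

Because each value is final length divided by starting length, stronger contraction gives a smaller number. Vehicle-treated ducts should fall clearly below 1, and PD0325901-treated ducts should shorten by about as much. The blebbistatin group should therefore have the higher normalized length, staying closer to 1, while the PD0325901 group resembles the control.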